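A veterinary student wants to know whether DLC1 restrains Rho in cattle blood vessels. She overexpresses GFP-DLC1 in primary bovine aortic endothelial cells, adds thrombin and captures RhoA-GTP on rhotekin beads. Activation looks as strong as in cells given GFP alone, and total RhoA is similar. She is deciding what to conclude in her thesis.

**1. Can she conclude that DLC1 leaves Rho unaffected?**

No. Lysis mixes every compartment, and endothelial DLC1 can suppress activation at the basal membrane without reducing the cellular total. Her beads could miss that inhibition entirely.

**2. Which experiment would reveal it?**

She should express dT-2xrGBD, a sensor that moves to endogenous active Rho, alongside GFP, wild-type DLC1 or a catalytically dead mutant. Because the sensor moves without brightening, she needs total internal reflection fluorescence microscopy to isolate the bottom of cells grown on fibronectin-coated glass. She records at 10-second intervals for 3 minutes, adds thrombin and continues for 12 minutes. For each cell she calculates F(t)/F0, the background-subtracted mean footprint intensity over its prestimulus average.

**3. What outcome would support local inhibition?**

Both controls would rise by about 2 minutes while the wild-type trace stayed nearly flat, across three or more independent experiments, with bulk activation preserved. The supporting evidence is limited, so she should use a pilot to check the response in bovine cells and choose her sample size.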